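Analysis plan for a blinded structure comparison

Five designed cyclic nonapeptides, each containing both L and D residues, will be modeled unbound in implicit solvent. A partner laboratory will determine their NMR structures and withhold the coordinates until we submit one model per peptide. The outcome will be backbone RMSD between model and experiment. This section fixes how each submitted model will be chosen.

Rationale. Agreement among repeats will not count as convergence. In this class of simulation, repeats resemble each other more than different protocols do, and they can share a non-native structure. No one protocol is reliable for every peptide, so we will pool four, diluting the wrong basins peculiar to each.

Sampling. Two protocols will use replica exchange, with Amber96/OBC and Amber14SB/OBC (eight replicas, 300–455.5 K, 1 μs each, 1 ps between exchanges). Two will use simulated tempering, with Amber96/OBC and Amber14SB/GBN2 (10 μs, eight temperatures, 300–500 K, 6 ps between exchanges).

Processing. We will exclude the opening 10% of every trajectory, and each protocol will contribute the same number of 300 K frames. The combined frames will be aligned, projected onto backbone principal components explaining 80% of the variance, and clustered by HDBSCAN.

Selection. We expect most models to be near-native, typically around 1 Å backbone RMSD, which is comparable to the best individual protocol. For each nonapeptide, we will submit the centroid of the most populated pooled cluster.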